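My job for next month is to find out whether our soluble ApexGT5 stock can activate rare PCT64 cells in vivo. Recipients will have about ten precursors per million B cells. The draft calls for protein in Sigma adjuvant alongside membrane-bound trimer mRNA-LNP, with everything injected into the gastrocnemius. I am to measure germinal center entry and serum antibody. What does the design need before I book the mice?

I should inject the protein intraperitoneally and read the spleen. Using one muscle for everything looks fair, but at this frequency the mRNA primes there and the adjuvanted protein barely does. That same protein dose works intraperitoneally, so the draft risks condemning usable stock.

Each mouse needs 10 μg in 100 μL of PBS, mixed with 100 μL of Sigma adjuvant for 25 minutes or longer, and gets the full volume. Gastrocnemius protein becomes my route control. I will base my answer on splenic donor germinal center cells and epitope-specific IgG after intraperitoneal dosing.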